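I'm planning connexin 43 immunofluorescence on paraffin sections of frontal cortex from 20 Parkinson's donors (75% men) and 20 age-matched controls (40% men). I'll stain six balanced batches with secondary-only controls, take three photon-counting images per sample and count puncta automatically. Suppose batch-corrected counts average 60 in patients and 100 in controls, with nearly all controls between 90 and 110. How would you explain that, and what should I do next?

Let's first test the sex imbalance. The groups differ by 35 percentage points in male share, so explaining a 40-count drop requires men to score roughly 115 below women. Our controls include both sexes and nearly all lie between 90 and 110. Even a 20-count sex gap would explain only seven.

Next, puncta counting grew up on cultured cells and promptly fixed animal tissue, and assumes dark backgrounds and preserved epitopes. Aged human cortex contains fluorescent lipofuscin, but our secondary-only sections will reveal it, and similar background in age-matched groups would shrink the percentage difference. Postmortem delay and fixation also vary, but the tight controls suggest modest effects. We would need a substantial, systematic handling difference between groups to manufacture this drop.

So we most likely have a real reduction of about 40% in detectable Cx43 puncta in Parkinson's cortex, which sex cannot explain. Next we should report a sex-adjusted donor-level estimate, check the tissue-handling records, and add an astrocyte marker such as ALDH1L1 plus immunoblotting if frozen tissue is available. That will help distinguish fewer astrocytes, less protein and redistribution out of plaques.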